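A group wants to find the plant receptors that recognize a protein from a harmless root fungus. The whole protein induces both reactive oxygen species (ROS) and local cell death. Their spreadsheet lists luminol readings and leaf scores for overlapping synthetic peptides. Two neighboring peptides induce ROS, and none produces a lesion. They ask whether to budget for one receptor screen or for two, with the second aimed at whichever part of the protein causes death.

Every leaf score reflects a segment's sequence, format and dose together. A segment that induces only ROS as a free peptide can kill as a carrier fusion.

The blank scores therefore have two explanations: necessary residues are missing, or the format is inadequate. Comparing peptides with the whole protein changes both at once, so it cannot justify a second screen.

Separating them requires holding sequence constant. Express the ROS-active core behind His-tagged maltose-binding protein (MBP), purify it uncleaved, and compare it with the identical free peptide. Use equal molarities well above the whole protein's half-maximal dose, with identically purified MBP and full-length fusion controls. This check matters because the effect is documented in just one family.

Locating the death epitope then requires holding format constant, so extend and trim the core as fusions.

Finally, one epitope predicts shared essential residues. Substitute alanine at each position, reading death with fusions and ROS with peptides. If largely the same residues matter, and substituting them abolishes both responses in the whole protein, start with one screen.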